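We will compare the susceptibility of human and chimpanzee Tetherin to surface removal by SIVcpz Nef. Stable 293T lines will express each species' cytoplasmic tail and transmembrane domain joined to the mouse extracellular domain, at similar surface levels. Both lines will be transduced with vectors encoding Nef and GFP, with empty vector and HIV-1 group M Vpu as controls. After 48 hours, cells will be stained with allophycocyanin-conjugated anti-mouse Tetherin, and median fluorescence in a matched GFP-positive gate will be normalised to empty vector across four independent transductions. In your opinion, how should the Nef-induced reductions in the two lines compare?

Let's draw the two constructs and mark where each antagonist acts. SIVcpz Nef recognises the cytoplasmic tail of Tetherin, relying on a five-residue stretch, DIWKK, that chimpanzees have and humans have lost. Group M Vpu recognises the transmembrane domain. We have kept both regions in their native primate forms.

We should ask whether the mouse extracellular domain could distort the comparison. It might alter dimer packing or turnover, and sharing it does not guarantee that such effects cancel, because it could interact differently with each construct. To change our answer, though, it would have to disable recognition of the chimpanzee tail or compensate for the human deletion from the other side of the membrane. Neither is likely. Both chimeras reach the surface at similar levels, and we are measuring removal, so they need not restrict virus equally well. The swap also gives us an identical antibody epitope in both lines.

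What else differs between the lines? The two tails could give different baseline trafficking rates, so equal surface levels need not mean equal synthesis, and normalising to empty vector would not fully cancel that. It could change the size of a reduction, but is unlikely to outweigh the loss of the recognition site. Matching the GFP gate keeps the Nef dose comparable, while Vpu will show whether each chimera can be removed at all.

We should therefore expect Nef to reduce surface staining clearly more in the chimpanzee line. As a rough estimate, that line might fall to about half of its empty-vector value, depending on the allele and expression level, while the human line should stay near its baseline. Vpu should lower both. The design is sound as it stands, and that pattern would reflect the species difference in Nef susceptibility.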